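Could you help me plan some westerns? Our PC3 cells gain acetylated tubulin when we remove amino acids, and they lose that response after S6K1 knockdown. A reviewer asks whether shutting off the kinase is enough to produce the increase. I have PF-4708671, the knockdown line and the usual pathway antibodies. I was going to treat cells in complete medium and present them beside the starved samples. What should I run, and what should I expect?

Expect the inhibitor to lower acetylation, as your knockdown should. Amino acid withdrawal and PF-4708671 both silence S6K1, but withdrawal reduces its Thr389 phosphorylation and the drug increases it. The hyperphosphorylated form is reported to favor the nucleus, while the dephosphorylated, cytoplasmic form is thought to support acetylation. The drug therefore cannot isolate the change your reviewer is asking about.

1. Tabulate how starvation, drug and knockdown affect the amount, activity, phosphorylation and location of S6K1. Treat them as interchangeable only if all four agree.
2. In complete medium, run a dose series for about three hours and a time course at about 10 µM. Match the vehicle throughout, and include starvation as its own condition.
3. Probe the same lysates for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and total α-tubulin.
4. Confirm inhibition from phospho-S6. A stronger Thr389 band is expected and gives you no reason to raise the dose.
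5. Calculate fold change as (acetylated/total tubulin in treated cells) ÷ (acetylated/total tubulin in controls). Take the effect size from your replicates, because there is no accepted value.
6. Compare the patterns. The drug should lower phospho-S6 and acetylation while raising phospho-Thr389. Starvation should lower both phosphorylation signals while raising acetylation.
7. Run knockdown and re-expression samples alongside, remembering that S6K2 can compensate.

A decrease alone will not settle the mechanism, since a catalytic requirement or an off-target action could also produce it. To distinguish these, treat S6K1-deficient cells with the drug, measure S6K1 in nuclear and cytoplasmic fractions, and compare rescue by kinase-dead, non-phosphorylatable and phosphomimetic variants. The outcomes of those checks are open.

In your reply, say that the need for S6K1 is better supported than the drug effect, and that relocation and kinase independence are still inferences.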